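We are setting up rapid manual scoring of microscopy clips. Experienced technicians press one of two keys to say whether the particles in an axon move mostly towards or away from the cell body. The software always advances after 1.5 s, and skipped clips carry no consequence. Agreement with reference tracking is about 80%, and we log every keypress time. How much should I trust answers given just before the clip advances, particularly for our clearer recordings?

Provisionally treat them as coin flips, even for clearer clips. A familiar time limit can make scorers settle for steadily less evidence, although skipping is harmless. Expect almost no skips, and accuracy sinking gradually to around 50% at 1.5 s. Assuming a constant standard of evidence would overrate those answers.

Fit each technician's correctness against keypress time with a logistic curve that can rise and then fall. Read off its endpoint, and rescore clips answered after it drops below your required accuracy.

Support comes from laboratory motion tasks and is mixed, so verify both the endpoint and the skip rate in your logs.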